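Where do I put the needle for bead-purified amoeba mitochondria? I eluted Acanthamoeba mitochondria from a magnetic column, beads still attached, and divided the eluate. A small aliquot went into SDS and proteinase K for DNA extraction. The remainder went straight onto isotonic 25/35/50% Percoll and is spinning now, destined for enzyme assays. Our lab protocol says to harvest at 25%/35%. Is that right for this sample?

Yes, harvest at 25%/35%. The time to expect a different position is when intact mitochondria have been exposed to protease and then loaded. They can then settle at 35%/50%, probably because digestion releases bits of lighter organelles that were keeping them afloat. Your proteinase K went only into the DNA aliquot, so it cannot have affected anything in the centrifuge.

The attached microbeads are no reason to alter the protocol either. Undigested Acanthamoeba mitochondria gather at the same interface of this gradient whether or not beads were used to isolate them.

When the rotor stops, lift the tube out carefully and find the band where the 25% layer meets the 35% layer. Insert the needle just beneath it, bevel upward, and slowly draw off around 2 mL. Mix that with 12 mL of cold isotonic buffer, then centrifuge for 10 minutes at 15,000 g. Remove the supernatant carefully, since the pellet can be loose. Resuspend it gently, keep it on ice, and carry on with your normal quality checks and enzyme assays.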